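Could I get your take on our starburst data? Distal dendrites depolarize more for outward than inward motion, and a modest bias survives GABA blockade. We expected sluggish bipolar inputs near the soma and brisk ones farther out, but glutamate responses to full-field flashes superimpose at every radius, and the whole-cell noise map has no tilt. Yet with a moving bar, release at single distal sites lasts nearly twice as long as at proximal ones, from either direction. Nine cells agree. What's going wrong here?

Probably nothing is wrong. My best bet is that your distal bipolar inputs have wider receptive fields with similar kinetics. A bar then drives them for longer from either direction, while full-field flashes look identical. The whole-cell noise map pools overlapping inputs, hiding their widths, so it needn't tilt. During outward motion, wider distal fields are recruited early and sum better with proximal ones.

Map single sites with narrow flashed bars, using several orientations to separate size from radial elongation. Then plot release duration against inverse bar speed. A steeper distal slope indicates wider fields, whereas a constant offset indicates kinetics. Use small, equal imaging regions so pooling doesn't mimic width.

If the centres match, suspect weaker or slower distal surrounds, and compare spot sizes with and without inhibition blocked.

Finally, to test whether this explains the bias, put the measured fields into a cable model and equalize them. Any remaining bias points to dendritic properties, which also survive GABA blockade.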